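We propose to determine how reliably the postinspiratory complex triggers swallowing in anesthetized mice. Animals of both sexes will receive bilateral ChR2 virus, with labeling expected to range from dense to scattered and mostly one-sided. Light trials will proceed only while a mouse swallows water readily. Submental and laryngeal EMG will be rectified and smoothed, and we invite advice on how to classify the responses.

Most reviewers will ask whether anesthesia suppresses swallowing, but your water requirement covers that. I am more interested in the animals whose stimulus will reach a mere fragment of the intended population. A network that times several outputs may, when incompletely engaged, release them all in the wrong order, and so imitate success.

Your scattered, one-sided mice are the candidates. They need not lose submental activity. On the limited evidence available, they can give bursts in both muscle groups that peak larynx first, remain inside the pulse and grow with it, possibly because the swallow generator is only partly recruited. Accepted as swallows, these would exaggerate reliability. Filed under laryngeal activation, they would vanish from view.

Please specify four classes: swallow, atypical mixed response, laryngeal activation and no response. Use five pulse durations between 40 and 200 ms, about 25 times each, and subtract submental from laryngeal peak time. Swallows should have a positive lag, like that mouse's water swallows, outlast brief pulses, and keep a steady duration. Assign clear two-channel bursts with a negative lag and pulse-dependent duration to the atypical class. Count labeled neurons on each side blind to the recordings, and report the atypical animals separately.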